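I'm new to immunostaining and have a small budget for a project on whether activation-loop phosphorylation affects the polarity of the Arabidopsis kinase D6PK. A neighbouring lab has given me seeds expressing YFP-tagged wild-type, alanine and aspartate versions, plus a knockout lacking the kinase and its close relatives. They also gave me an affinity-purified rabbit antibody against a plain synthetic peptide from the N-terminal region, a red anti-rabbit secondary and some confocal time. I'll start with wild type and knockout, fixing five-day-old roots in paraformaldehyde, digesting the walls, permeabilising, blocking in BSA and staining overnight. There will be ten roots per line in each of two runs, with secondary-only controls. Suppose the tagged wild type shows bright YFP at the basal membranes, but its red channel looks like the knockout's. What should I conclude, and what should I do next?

Bright basal YFP in those same fixed roots would show that the kinase is present, polar and retained through processing. That argues strongly against low expression or loss from the membrane during handling. Bleed-through can't explain a missing signal, and more roots won't help if both runs agree. Your secondary-only controls reveal background, but nothing in the design shows that a positive stain is possible.

For red signal to appear, the antibodies must get through the walls, the secondary must work, and the primary must recognise its target as it exists in the cell. Patchy digestion is common at first, though it often leaves some cells stained. The least supported step is recognition, because affinity purification only shows binding to an unmodified peptide. In the root, that stretch could be cross-linked by fixative, covered by a partner or phosphorylated. I can't tell which from this result, but phosphorylation is a particular risk for your project. If activation-loop mutations alter phosphorylation elsewhere on the kinase, the antibody could see your three versions unequally, or miss the membrane pool, and mimic a change in polarity.

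Even a rescued stain would therefore need substantial validation. Meanwhile, all three versions already carry a label that doesn't depend on that epitope, and you would have just seen it work.

Conclude that the stain failed to detect D6PK that was there, which says nothing against its polarity. I would set the antibody aside and spend your confocal time on YFP in live wild-type, alanine and aspartate roots, keeping your ten roots per line and two runs. Image the same cell type with identical, unsaturated settings, mounting each root just beforehand, and compare basal-to-lateral membrane intensity ratios, averaged per root.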